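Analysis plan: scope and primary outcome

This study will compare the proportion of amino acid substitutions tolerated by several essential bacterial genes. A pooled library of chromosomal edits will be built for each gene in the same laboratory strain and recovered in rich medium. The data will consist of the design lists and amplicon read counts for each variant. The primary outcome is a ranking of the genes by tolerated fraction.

Recovery counts will not determine the ranking, because defective variants persist for gene-specific periods and inflate tolerance unevenly. Libraries will be expanded, passaged and sampled at 0, 5, 10 and 15 additional generations. Dropout, the fraction of edits with fewer than ten reads, will be plotted at comparable depth per variant. The endpoint will be a shared time at which dropout has plateaued in every library. Because 15 generations has limited support, growth will continue if any curve is rising. Tolerance will equal substitutions present at that endpoint divided by substitutions designed.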